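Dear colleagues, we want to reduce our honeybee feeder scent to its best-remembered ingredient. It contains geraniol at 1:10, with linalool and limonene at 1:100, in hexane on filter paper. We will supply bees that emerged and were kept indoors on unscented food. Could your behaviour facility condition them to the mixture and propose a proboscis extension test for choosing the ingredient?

Previous flower visits would be the usual concern, but your bees have never foraged. Our concern is ranking things by a response that has a maximum. Strong inputs can push both feeble and robust systems to that limit. In vascular muscle, an inhibitor of cyclic AMP signalling can reduce sensitivity yet leave the top response untouched, probably because a small pool of active kinase is enough.

Likewise, at training concentrations even a poorly learnt odorant can trigger extension, so you might keep the wrong ingredient.

We propose testing every ingredient at 1:1000, then 1:100 and 1:10, randomising order within each level, in at least 30 bees. Separate bees will establish whether each can be learnt and discriminated at 1:1000. Expect that level, tenfold below your weakest training concentration, to be decisive, and choose the ingredient that still draws about as many responses there as the mixture does.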